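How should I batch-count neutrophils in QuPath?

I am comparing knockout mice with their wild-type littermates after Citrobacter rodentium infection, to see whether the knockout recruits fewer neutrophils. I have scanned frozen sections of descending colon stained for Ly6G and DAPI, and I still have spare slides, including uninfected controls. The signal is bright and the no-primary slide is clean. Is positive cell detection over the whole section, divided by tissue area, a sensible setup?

Change the stain before automating anything. In distal mouse colon, the absorptive epithelium makes its own Ly6G, infected or not, whereas the proximal lining is largely negative. Colonocytes could account for most of your detections, and omitting the primary cannot expose that. If your genotypes differ in epithelial growth or damage, you could see a difference with identical recruitment.

Put neutrophil elastase, EpCAM and DAPI on the spare slides. Have the classifier label epithelium first, and call a cell a neutrophil only when it has elastase and lacks EpCAM. Spot-check for ring-shaped or segmented nuclei, and hand-score cells lodged in the epithelium or in crypt abscesses. Match the distance from the anus across mice, and normalise to muscularis mucosae length, because oedema distorts area.

If restaining proves impossible, confine automated Ly6G detection to the lamina propria and submucosa.

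This workflow has not been formally validated, and antibody clones may differ. Try it alongside Ly6G on healthy proximal, healthy distal and infected tissue first. Your uninfected sections should return almost no neutrophils, however bright their lining is.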